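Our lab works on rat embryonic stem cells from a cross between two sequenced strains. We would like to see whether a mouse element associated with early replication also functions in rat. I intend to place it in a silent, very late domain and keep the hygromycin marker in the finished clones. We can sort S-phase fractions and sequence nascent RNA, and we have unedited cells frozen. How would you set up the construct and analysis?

A replication profile responds to the selection cassette as well as to the element beside it. In mouse ES cells, the customary mouse PGK promoter can shift late DNA earlier, and CAG can shift it further, which can imitate or hide an element's activity. Human PGK with a short transcript rarely does so. That ranking rests on one mouse locus and may not carry over to rat, so validation is part of the plan.

1. Put the marker under human PGK. This is the most important choice, so establish the promoter's species by sequencing.

2. Limit the transcript to roughly 2 kb, finish it with a polyA signal, and do not direct it into a long gene. Even human PGK can advance replication when it drives a long transcription unit. Treat that size as a guide, since no safe threshold is established.

3. Target one allele and leave its homolog intact. Make a second line with only the cassette, on the same allele and in the same position and orientation.

4. Run Repli-seq on biological replicates of the test, cassette-only and unedited cells. Assign reads using strain variants, and calculate T = log2(early/late) for each allele in 50-kb bins.

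5. Calculate advance = (T of the edited allele − T of its homolog) − (the same difference in unedited cells). The last term removes natural differences between the strains. Test each bin and the domain average.

6. Require the cassette-only advance to fall within replicate variation. Your domain is very late, where two fractions can miss a small change, so confirm this with multi-fraction Repli-seq.

7. Examine allele-resolved nascent RNA in both edited lines for transcription beyond the polyA signal.

If the control moves, redesign or excise the cassette. If the element boosts transcription, remove the cassette and measure again before claiming that it acts on timing independently. Should you decide to excise the marker from the outset, its promoter matters little.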